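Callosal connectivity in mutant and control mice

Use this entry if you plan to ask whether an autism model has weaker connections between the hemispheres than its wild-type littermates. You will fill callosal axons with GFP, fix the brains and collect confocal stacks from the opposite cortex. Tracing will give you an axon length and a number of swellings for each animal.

1. Divide swellings by length, and label the result varicosity density. A swelling can lack a synapse, and a synapse can sit on smooth shaft, so a change in axon shape could pass for altered connectivity.
2. Do not rely on a diameter threshold or a published multiplier. Size is no guarantee, and findings vary from lab to lab, so these axons need their own check.
3. Multiply each genotype's density by p/s, where p is the synaptic share of swellings and s is the share of presynaptic sites you detect. Try widely spaced values separately for each genotype, because the errors cancel only when p/s is equal. A supposed 25% deficit would vanish if p/s were a third higher in mutants.
4. If the conclusion changes, find the imaged axons in volume electron microscopy, ideally in several mice per genotype. Score swellings for p and include the shafts for s, then correct the densities and propagate the uncertainty.
5. If the conclusion holds, or electron microscopy is out of reach, publish the raw densities with the range from step 3.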